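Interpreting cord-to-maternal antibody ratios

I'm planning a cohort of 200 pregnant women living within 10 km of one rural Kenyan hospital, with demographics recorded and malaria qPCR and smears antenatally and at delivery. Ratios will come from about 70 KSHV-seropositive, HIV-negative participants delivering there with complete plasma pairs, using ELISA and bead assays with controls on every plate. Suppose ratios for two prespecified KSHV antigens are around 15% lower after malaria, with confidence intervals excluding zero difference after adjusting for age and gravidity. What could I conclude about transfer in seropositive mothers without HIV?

I picture an anti-KSHV IgG molecule being taken into the placenta, binding FcRn and entering fetal blood, where it persists for weeks. After delivery it waits in a tube, but IgG tolerates ordinary handling well, so I should still be measuring what crossed.

Could malaria boost maternal antibody too late for the fetus to catch up? That would require an unmatched rise of roughly 18% across the exposed group. With infections spread through pregnancy, most boosted antibody has time to cross, so I doubt this dominates. Comparing antenatal with delivery infections would help check it.

I also wonder about analysing only 70 of 200 women. Restricting by KSHV and HIV status defines the population of interest. Losses through delivery elsewhere or missing samples would need to depend substantially on both malaria and transfer to manufacture this difference. Demographic imbalance alone wouldn't do that, and the small catchment and adjustment for age and gravidity make it less likely.

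I would conclude that malaria is associated with roughly 15% lower transfer of antibodies to these two antigens among KSHV-seropositive, HIV-negative mothers delivering at this hospital. That fits impaired placental transport, although it doesn't establish causation or greater infection risk in infants.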